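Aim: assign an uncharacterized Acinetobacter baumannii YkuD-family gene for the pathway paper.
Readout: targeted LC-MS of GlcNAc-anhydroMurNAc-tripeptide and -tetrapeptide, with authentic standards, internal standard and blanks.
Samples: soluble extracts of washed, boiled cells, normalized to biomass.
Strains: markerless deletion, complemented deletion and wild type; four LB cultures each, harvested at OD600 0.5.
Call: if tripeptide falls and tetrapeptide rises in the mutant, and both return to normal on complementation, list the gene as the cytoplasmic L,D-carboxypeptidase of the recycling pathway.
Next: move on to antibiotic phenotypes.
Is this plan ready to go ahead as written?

The LC-MS measures how much of two soluble muropeptides is present in whole boiled cells. The proposed entry says that the gene product itself removes the terminal D-alanine from recycling intermediates, and does so in the cytoplasm. Between these lie the identity of the peaks, the dependence of the change on the gene, and the place and substrate of the reaction.

Authentic standards, an internal standard and blanks secure the peaks. Boiling limits enzymatic conversion during extraction, matched harvests limit growth-phase effects, and a markerless deletion with complementation deals with polarity and secondary mutations. The predicted result would convincingly show that the gene controls the balance of tripeptide and tetrapeptide.

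It would not show where that balance is set. These fragments are cut from the wall in the periplasm and then imported, so their stem lengths partly reflect the wall they came from. Many YkuD proteins are periplasmic L,D-transpeptidases or carboxypeptidases that remove the fourth residue from wall stems. Deleting such an enzyme could leave a wall poorer in tripeptides, whose turnover would yield less soluble tripeptide and more tetrapeptide. Complementation would reverse that too. Washing removes the medium, but boiling pools periplasm with cytoplasm, and even a pure cytoplasmic extract would inherit the altered supply. The family assignment therefore makes this a serious alternative that the planned call cannot exclude.

Run the LC-MS, but make the listing depend on two additions. First, establish location by inspecting the sequence for export signals or a membrane anchor and fractionating a functional tagged version alongside compartment markers. Second, test the purified protein on the tetrapeptide standard already in hand, with a catalytic cysteine mutant as the control. If it is cytoplasmic and makes tripeptide, list it as proposed. If it is exported, treat it as a candidate wall-modifying enzyme, and if it is cytoplasmic but inactive, report only the metabolite phenotype. The antibiotic work can proceed meanwhile.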